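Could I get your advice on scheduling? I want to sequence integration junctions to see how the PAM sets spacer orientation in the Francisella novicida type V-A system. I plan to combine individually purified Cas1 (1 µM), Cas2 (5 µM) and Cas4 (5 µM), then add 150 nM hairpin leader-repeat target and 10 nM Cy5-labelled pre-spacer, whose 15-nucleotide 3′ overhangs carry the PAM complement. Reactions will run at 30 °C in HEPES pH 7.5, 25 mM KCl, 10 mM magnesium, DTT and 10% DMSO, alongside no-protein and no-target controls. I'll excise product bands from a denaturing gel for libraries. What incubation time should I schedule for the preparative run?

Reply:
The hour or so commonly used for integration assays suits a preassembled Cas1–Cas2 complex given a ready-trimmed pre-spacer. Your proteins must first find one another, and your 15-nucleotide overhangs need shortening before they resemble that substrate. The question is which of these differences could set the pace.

Shortening depends on Cas4, which in your plan meets Cas1 before it sees any DNA, so I would first ask whether it stays active in that company. That cannot be predicted from other CRISPR systems. Experiments with these separately purified proteins indicate that Cas1 can block Cas4 cleavage, for reasons still unclear. Your premix therefore risks giving no product band, and extra time is unlikely to help.

Book about an hour, in two parts: 30 minutes at 18 °C with only pre-spacer and 5 µM Cas4, followed by 30 minutes at 30 °C after adding Cas1, Cas2 and target. As the evidence is thin, first compare both orders at small scale, and shorten the Cas4 step if the trimmed DNA is being degraded.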